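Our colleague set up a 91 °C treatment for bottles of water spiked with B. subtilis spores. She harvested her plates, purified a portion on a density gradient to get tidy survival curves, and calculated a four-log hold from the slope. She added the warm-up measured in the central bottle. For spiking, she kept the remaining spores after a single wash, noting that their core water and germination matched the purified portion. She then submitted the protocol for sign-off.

The warm-up measurement can stay, but the hold needs to be redetermined. It was derived from purified spores, whereas the bottles will receive once-washed spores, which are expected to die more slowly. Plate-grown material is especially prone to this difference. Her checks would not reveal it, and neither would a calcium dipicolinate assay, because those properties need not shift when purification lowers heat resistance.

She should prepare once-washed spores from two or more separate harvests and sample them over time in water at 91 °C, at the intended spike concentration. Concentration is worth matching because the evidence for the effect comes mostly from dense suspensions. From each plot of log surviving fraction, she should read the time to −4, without extending an early slope across a possible bend. The longest time, plus warm-up and an allowance for harvest variation, becomes the treatment.

Sign-off should follow a successful run with that same spike in the coldest bottle. The protocol should also fix the number of washes and require fresh curves after any change in cleanup.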